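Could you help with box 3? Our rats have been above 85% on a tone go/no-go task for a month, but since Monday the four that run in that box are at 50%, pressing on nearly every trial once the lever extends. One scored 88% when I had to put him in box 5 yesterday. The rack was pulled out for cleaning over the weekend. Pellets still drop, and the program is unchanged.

My bet is that box 3 has lost its tone, probably because the speaker lead was pulled loose or replugged into the wrong output when the rack moved. Without the cue, pressing on every trial is a sensible strategy and gives 50% on an even trial mix. The 88% in box 5 shows that rat still knows the task.

Run a few trials with the box empty and the others silent, and listen, using a bat detector if the tone is ultrasonic. The software will log a tone whether or not one sounds. If it is missing, reseat the lead at both ends, compare the wiring with box 5 and look for a pinched cable. If that fails, swap in box 5's speaker, cable and tone generator one at a time.

If you do hear it, check that it follows box 3's own trials and matches box 5's level at head height, in case leads were crossed or a volume knob was knocked. Test again with the rack pushed back, since that can strain the connection.

Run the four in other boxes meanwhile, and exclude their box 3 sessions since Monday. They may make extra false alarms for a few sessions, so wait for two days back above 85% before collecting data.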